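An immunologist would naturally expect depletion of dendritic cells to lower their total count. In inflamed mouse lung, however, conventional dendritic cells can fall while inflammatory ones rise, leaving the total level.

Similarly, kidney cells lacking Rac1 have excess activity of the contraction regulator RhoA just before division, yet extracts of unsynchronized cultures can look normal because most cells are in other phases. In both cases, a sum conceals what one component is doing.

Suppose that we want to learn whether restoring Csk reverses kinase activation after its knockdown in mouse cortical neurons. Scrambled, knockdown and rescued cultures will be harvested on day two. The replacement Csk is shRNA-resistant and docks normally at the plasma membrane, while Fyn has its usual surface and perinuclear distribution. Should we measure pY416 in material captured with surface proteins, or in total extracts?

A total extract is another such sum. Membrane kinase corresponds to the cells about to divide, and perinuclear kinase, which probably dilutes its signal, to the remaining cells. No opposing change is needed, unlike in the lung. All three extracts could look alike, leaving no apparent activation to reverse.

Csk loss can activate kinase near the membrane with little change overall, so use surface capture. Biotinylate intact cells with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, quench, and lyse in 1% Triton without SDS to preserve kinase associations. After streptavidin capture, calculate pull-down pY416 over input pY416. Successful rescue should return this ratio toward the scrambled value.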